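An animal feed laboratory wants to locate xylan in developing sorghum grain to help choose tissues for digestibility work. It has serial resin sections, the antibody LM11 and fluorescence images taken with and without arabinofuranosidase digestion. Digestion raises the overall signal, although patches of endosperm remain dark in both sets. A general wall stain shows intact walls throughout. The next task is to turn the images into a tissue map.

Begin with what produces fluorescence. A wall labels only if it contains xylan and the antibody can reach the backbone. Roughly, signal above background is proportional to the xylan present multiplied by the fraction accessible. Because that fraction varies between tissues, a dark patch could mean that either term is small.

Arabinofuranosidase removes one obstacle, arabinose. Walls with other obstacles stay dark while their neighbors brighten, creating a convincing false pattern. In differentiated oat, three to four layers beneath the aleurone behave this way but label strongly after NaOH, probably because it removes acetyl groups. It follows that the map should come from alkali-treated sections, with other treatments showing where masking occurs.

1. Open the walls by swelling in 2 M urea for 30 minutes, and wash well in PBS.
2. Remove esters with NaOH, initially 0.1 M for 30–60 minutes at room temperature. Vary strength and duration, and adopt the mildest combination at which labeling levels off with sections whole and attached.
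3. Treat adjacent sections with arabinofuranosidase or buffer instead. Lichenase provides a further test for obstruction by mixed-linkage glucan.
4. Restore neutrality with PBS, for example in three five-minute washes.
5. Block for 30 minutes with 1% BSA in PBS.
6. Add LM11 in blocking buffer for at least an hour at room temperature, then overnight at 4 °C. Wash and detect with the usual fluorescent secondary antibody.
7. Verify on unmasked sections that xylanase abolishes the signal, as should preincubating LM11 with wheat arabinoxylan.
8. Compare matching regions at identical settings, and repeat at each developmental stage.

The supporting evidence is qualitative and comes from oat, so these comparisons must establish what sorghum does. Suspect remaining masking if chemical analysis finds substantial xylan in poorly labeled tissue. Brightness still does not measure content, and a gain does not prove acetylation, because alkali also breaks ferulate esters and loosens walls. Omit alkali for antibodies whose epitopes require esters.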